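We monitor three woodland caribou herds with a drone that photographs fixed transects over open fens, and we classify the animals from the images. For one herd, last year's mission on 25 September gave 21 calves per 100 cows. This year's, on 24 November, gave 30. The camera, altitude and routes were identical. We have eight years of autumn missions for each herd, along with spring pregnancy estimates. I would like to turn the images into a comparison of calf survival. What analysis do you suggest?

Your main task is to find out how much of that gain could come from flying 60 days later. The drone records only animals that are out on the fens. Cows with calves may join those groups later than other cows, so the photographed ratio can rise even while calves die. Identical routes do not prevent this, and November cannot be assumed to give the cautious figure.

1. Plot mission date against year. If missions have slipped steadily later, your archive may be unable to separate season from long-term change.
2. Fit ratio = intercept + b × day of year + c × year, with a random intercept for herd. Analyse periods of growth and decline separately, since the seasonal rise may be much weaker during decline.
3. Pick a reference day within your sampled dates, and calculate adjusted ratio = observed ratio − b × (survey day − reference day). Your between-year difference becomes 9 − 60b.
4. Recalculate at both confidence limits of b, even if they span zero. Include sampling error from both missions, for example by resampling transects.
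5. If the archive cannot support a slope, try scenarios in which two months add anything from a few to about twenty calves per 100 cows, and also one with a slight decrease. These rest on observational evidence from one region, with an untested mechanism. Early and late missions within one autumn would help you check them.
6. Convert each adjusted ratio to calves per cow and divide by that spring's proportion pregnant. This estimates survival if cow mortality is negligible. Missing barren cows in spring will push the estimate down.
7. If you have collared calves, compare their survival to the same reference day, allowing for birth date because catching only early calves overstates survival. Expect only partial agreement.

If timing and sampling error together could account for the nine extra calves, report that the images do not establish a change in survival.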